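Under the microscope, virus particles dock on a membrane made from thawed cell vesicles and then simply sit there. Freezing the vesicles can abolish fusion while leaving binding untouched, possibly by disturbing how they spread into a sheet. The observer may blame an inactive virus.

A biochemist can be similarly deceived by yeast membranes from the freezer. Their proton pump loses activity in storage, particularly troublesome if starvation has already lowered it, and hardier enzymes may account for the remaining signal. In each case, the material outlasts its function.

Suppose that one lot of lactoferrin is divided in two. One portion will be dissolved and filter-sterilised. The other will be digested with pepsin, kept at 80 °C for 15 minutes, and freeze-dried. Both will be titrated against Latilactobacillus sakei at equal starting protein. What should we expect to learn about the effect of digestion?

Only one portion undergoes a temperature treatment, and equal protein, like normal docking, says nothing about whether its activity has survived. The comparison will be tilted against the digest, and damage from heating will be credited to pepsin.

The freezer examples cannot supply the size or remedy, since the injury here comes from heat. For this digest and species, sparse evidence indicates about a twentyfold loss relative to stopping by pH. Lactoferricin, the familiar peptide in such digests, is heat-stable, but other components may carry the activity.

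End the reaction instead with 1 M NaOH, added gradually until pH 8.0 is maintained. Match pH and salt between portions, and confirm cleavage on a gel. Intact lactoferrin may still equal or beat the digest, but attribute that result to digestion only if both portions have had the same acid incubation, freeze-drying and filtration.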